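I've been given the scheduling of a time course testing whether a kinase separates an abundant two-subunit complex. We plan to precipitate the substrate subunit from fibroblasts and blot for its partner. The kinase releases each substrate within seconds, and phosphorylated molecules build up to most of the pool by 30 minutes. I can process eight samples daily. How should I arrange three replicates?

Before booking days, I should consider that I'm averaging over an entire pool, where unaltered members can drown out altered ones. A plant's overall disease score does this when persistent leaf curling masks relief from yellowing. If the change were confined to the few complexes on the kinase, I'd miss it at every time point and would need the kinase as bait.

But this enzyme lets go and its products accumulate. By 30 minutes they are the majority, so any separation caused by phosphorylation will show in bulk. The substrate subunit is the right bait. I'll collect 0, 10, 30 and 60 minutes, stimulated and mock-treated, as one complete replicate on each of three days, and plot partner divided by bait against time.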